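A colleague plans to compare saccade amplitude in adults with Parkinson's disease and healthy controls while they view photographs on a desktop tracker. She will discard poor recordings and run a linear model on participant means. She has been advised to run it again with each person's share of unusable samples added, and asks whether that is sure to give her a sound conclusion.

With only her original model, she could report a difference without knowing that it is bound up with tracking quality. In children with and without ADHD searching in virtual reality, significant saccade differences can turn inconclusive once unequal loss is modeled, although all recordings pass screening and most lose roughly 1% or less. Her population and tracker need their own check.

Yes, the second model will show whether her conclusion is sensitive to overall loss. Whether its estimate is closer to the truth remains untested, and it ignores when the gaps occur.

She should compare percent invalid samples between groups for each viewing task. Similar amounts and patterns justify her original model. Otherwise, she should add the percentage as a continuous covariate and publish both group estimates with confidence intervals, even if the disease causes the loss or the covariate is nonsignificant.

Little change means that the finding survives this adjustment. A weakened effect does not prove an artifact. If it shrinks markedly or turns inconclusive, or the groups' losses do not overlap, she should write that her analysis cannot separate it from tracking quality.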